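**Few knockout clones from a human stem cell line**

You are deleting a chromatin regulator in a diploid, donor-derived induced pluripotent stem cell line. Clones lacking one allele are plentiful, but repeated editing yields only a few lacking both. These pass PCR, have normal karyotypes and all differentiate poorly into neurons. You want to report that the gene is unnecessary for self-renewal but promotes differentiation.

The usual remedy is to keep screening until several independent nulls agree. However, if survival requires loss of heterozygosity (LOH), more screening just collects more cells with it. Editing itself can also cause LOH repeatedly. PCR at the deletion and karyotyping both miss copy-neutral tracts.

**Check**

1. Obtain genome sequences for the starting culture, each null, single-allele clones and unrelated edits from the same protocol.
2. Wherever the starting culture is heterozygous, graph the fraction of reads carrying the alternate allele. Look along every chromosome, and closely beside the target, for stretches where one-half becomes zero or one.
3. Distinguish copy-neutral tracts from missing DNA by calculating 2 × window depth / median nuclear depth over windows of about 500 bases.
4. Compare the groups. Similar LOH rates implicate editing, whereas a shared haplotype in nulls alone suggests selection, though a few clones can match by chance.

**Action**

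If every null has extensive LOH, report self-renewal only in that changed background. Test differentiation against each clone's own add-back. Rescue supports a role in those cells, but cannot show that the original line would survive the deletion.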